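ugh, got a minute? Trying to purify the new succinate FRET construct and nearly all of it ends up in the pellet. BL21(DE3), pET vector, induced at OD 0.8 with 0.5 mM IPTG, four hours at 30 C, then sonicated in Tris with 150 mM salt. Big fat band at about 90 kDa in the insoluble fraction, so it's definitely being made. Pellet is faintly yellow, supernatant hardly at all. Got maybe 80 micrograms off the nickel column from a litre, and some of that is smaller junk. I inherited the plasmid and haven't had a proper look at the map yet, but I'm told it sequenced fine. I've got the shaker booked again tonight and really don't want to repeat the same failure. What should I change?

Grow it colder and induce more gently. Your protein is most likely being made faster than it can fold, which is common with these large fusions.

1. Check the map before tonight. A leftover signal peptide or transmembrane segment on the binding domain could explain the pellet and would need recloning, even if the plasmid sequenced fine.
2. Grow to OD 0.5 to 0.6, cool to 16 to 18 C, then add 0.1 mM IPTG and shake for 16 to 20 hours.
3. If there's room, run a second flask in LB without IPTG at room temperature for two to three days, in the dark. Leaky expression often works well for FRET sensors.
4. Lyse in Tris at pH 8 with 300 mM NaCl, 10% glycerol, 10 mM imidazole, lysozyme and EDTA-free protease inhibitors. Sonicate in short bursts on ice, since heating causes aggregation.
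5. Compare equivalent amounts of supernatant and pellet before running the column. A yellow supernatant is encouraging, while a strongly yellow pellet deserves a microscope check for unbroken cells.

The smaller junk is probably clipped sensor or host protein, and size exclusion should remove much of it. Leave samples unboiled and image the gel before staining to see which bands fluoresce.

If it stays insoluble, try chaperone coexpression or an MBP fusion before attempting refolding.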